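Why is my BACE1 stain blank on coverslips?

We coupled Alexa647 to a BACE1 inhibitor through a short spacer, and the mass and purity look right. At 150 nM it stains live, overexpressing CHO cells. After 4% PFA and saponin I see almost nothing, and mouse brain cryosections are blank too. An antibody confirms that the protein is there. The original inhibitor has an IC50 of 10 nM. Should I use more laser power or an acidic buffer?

I would suspect the dye first. Your 10 nM describes the unlabeled compound, and you have attached something just as big. Even with the spacer facing solvent, a cyanine conjugate can be around a hundred times less potent than a rhodamine one. It may still stain live overexpressing cells while failing in fixed ones, although why fixation hurts is unproven.

More laser won't recover probe that has washed away, and staining can work at pH 7.4.

Remake it with Alexa488, then assay both conjugates and the parent together, including probe-only wells to detect fluorescence interference. Do check, because this dye preference has a narrow basis and not every rhodamine is safe. Occupancy is c/(c + Kd), so at a free concentration of 150 nM you need a Kd near 15 nM to fill 90% of sites. IC50 gives only a rough estimate.

Try 100 to 300 nM for 15 minutes at room temperature on fixed and unfixed coverslips. If only unfixed cells stain, label first and fix afterward. Confirm specificity with a 2 µM unlabeled inhibitor preblock and an active-site mutant.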